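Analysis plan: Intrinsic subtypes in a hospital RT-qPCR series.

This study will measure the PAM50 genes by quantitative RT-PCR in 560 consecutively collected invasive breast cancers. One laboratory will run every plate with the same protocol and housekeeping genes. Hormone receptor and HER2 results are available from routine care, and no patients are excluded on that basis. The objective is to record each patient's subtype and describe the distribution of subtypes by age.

Each measurement, expressed as housekeeping Cq minus target Cq, is a log2-scale value combining an assay-specific offset with tumour biology. That biology varies continuously, leaving many cancers almost equidistant from two centroids. Removing offsets with medians from a random subset, even a large one, therefore leaves several percent of assignments to chance. We will accordingly classify in two stages.

First, medians from 100 randomly selected cancers, 60 of them ER-positive, will centre the data for interim assignment by maximum Spearman correlation.

Second, we will calculate gene means within each interim subtype from the uncentred values of all 560 cancers. The final reference will be the unweighted average of these subtype means, which makes it largely insensitive to the initial selection. Normal-like will not contribute if rare or absent in any run. We will subtract this reference from the uncentred values to make the definitive assignments.

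Because support for this procedure comes from sequencing and microarrays, we will verify it by running both stages ten times and reporting pairwise concordance at each stage. Cancers with changing labels or narrow correlation margins will be flagged. High concordance will not be interpreted as biological validation.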